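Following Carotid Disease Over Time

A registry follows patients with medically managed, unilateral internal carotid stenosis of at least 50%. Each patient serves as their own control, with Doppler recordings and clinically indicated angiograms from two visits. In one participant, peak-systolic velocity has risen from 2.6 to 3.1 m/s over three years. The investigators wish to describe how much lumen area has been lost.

Measure total lesion length at both visits, in the diastolic view showing its greatest extent. Above approximately 7 mm, greater length accompanies higher velocity at equal area, so elongation could pass for tightening.

Model peak velocity in m/s as 0.31 × length/area + 2.02, using mm and mm², and solve for each visit's area. If this lesion grew from 10 to 18 mm, both areas would be roughly 5 mm².

The relationship has not held in every laboratory, so verify apparent changes against densitometric areas before reporting progression.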